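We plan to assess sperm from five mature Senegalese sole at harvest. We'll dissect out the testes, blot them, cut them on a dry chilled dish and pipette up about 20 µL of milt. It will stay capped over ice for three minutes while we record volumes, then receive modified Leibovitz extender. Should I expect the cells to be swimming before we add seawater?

They should be essentially still. Your pause before dilution resembles a known problem, in which a sample reacts with something collected alongside it. When sole are stripped, urine joins the milt and probably activates the sperm, so that they lose motility while waiting.

That requires contact with urine. Milt taken from excised testes never passes the pore, and marine fish sperm normally stay quiescent in their own fluid. How well they swim once activated will depend on their maturity.

Go ahead and measure, then dilute as planned. Add 1 µL to about 20 µL of seawater, and read motility at 30 seconds, in triplicate.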